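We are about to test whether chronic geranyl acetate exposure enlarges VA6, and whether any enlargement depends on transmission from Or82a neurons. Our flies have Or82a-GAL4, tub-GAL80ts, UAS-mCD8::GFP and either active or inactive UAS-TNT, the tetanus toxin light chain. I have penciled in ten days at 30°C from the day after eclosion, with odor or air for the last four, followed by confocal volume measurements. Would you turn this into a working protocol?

The most important change is to replace those ten hot days with a later, cooler and briefer induction. TNT can harm the very axons whose volume you measure, and your draft combines the most susceptible age with heavy expression. If VA6 failed to grow, you could not distinguish a need for transmission from damaged terminals. Both require active toxin, so your control would look fine either way.

1. Keep the cultures at 17°C, collect adults by eclosion date, and age them at 17°C for about eight days. This lowers their sensitivity to TNT, and odor-induced growth can still occur at that age.
2. On day 8, transfer active and inactive lines together to 27.5°C, where less toxin is made than at 30°C.
3. Begin geranyl acetate or air at the transfer, continue for about four days, and dissect around day 12. Validate anything longer separately.
4. Rehearse this on a small scale first, varying age, temperature and duration. Inspect the GFP blind for beading, fragments and lost axons before taking volumes. If they appear, start later or ease the induction.
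5. In that rehearsal, image odor responses in VA6 projection neurons, because a low dose may silence incompletely. Take forward the lowest dose that blocks output.
6. Calculate relative volume as each VA6 volume divided by the air-group median for that genotype, then compare the odor effect between lines. To ask whether silencing shifts baseline size, use the unnormalized air volumes.

Regard eight days and 27.5°C as first guesses drawn from one class of neuron. They lessen damage by an uncertain amount, which is why you need to inspect your own axons. When writing up, note that TNT may stop neuropeptide as well as acetylcholine release, and that plasticity limited to the first days after eclosion falls outside this experiment.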